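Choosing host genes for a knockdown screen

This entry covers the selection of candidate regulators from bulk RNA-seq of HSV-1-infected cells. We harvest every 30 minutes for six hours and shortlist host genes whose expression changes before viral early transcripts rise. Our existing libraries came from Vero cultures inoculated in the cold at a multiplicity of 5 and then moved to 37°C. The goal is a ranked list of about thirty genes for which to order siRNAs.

The shortlist depends on the order of events, so each library must approximate one stage. Under the existing conditions, cells start viral expression over roughly three hours. A strong downstream response in the fastest cells can then appear to precede the main viral rise. Treat the old ranking as provisional and collect a series as follows.

1. Use unstarved cells at a multiplicity of about 20. Starvation adds no detectable synchrony under this protocol. Although the infected fraction, 1 − exp(−MOI), exceeds 99% at 5, the higher dose roughly halves the lag from first to median onset. It barely changes the interquartile range.
2. Bind for one hour at 4°C, rock every 15 minutes, and rinse once with cold PBS to remove free virus. Further restricting entry is unlikely to help, because much of the scatter seems to arise after nuclear arrival.
3. Bring the cells rapidly to 39°C and start the clock. This is the most important step, since it narrows onset while scarcely moving the median. In small chambers, add one volume of ice-cold medium to prevent overheating, then immediately four volumes at 42°C. For larger wells, verify the temperature in a dummy well.
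4. Maintain 39°C through every harvest. Cooling delays onset and makes runs inconsistent.
5. Collect a 39°C mock at each time and measure host changes against it. Otherwise, heat-responsive genes will contaminate the shortlist.
6. Validate before sequencing. The evidence rests largely on a heat-responsive CMV reporter in Vero cells, so use a reporter for a native viral gene. Image a few hundred nuclei per well every ten minutes at 37°C and 39°C. Define onset as the intersection of baseline with a quadratic fitted to each early trace. Compare interquartile ranges and the more outlier-sensitive first-to-median intervals across replicate wells.
7. Rank genes that reproducibly change before the viral early transcripts. Do not assume that later samples are equally sharp, since improved late synchrony is unproven.

If the screen must reflect normal temperature, retain 37°C and treat closely spaced events as unresolved.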